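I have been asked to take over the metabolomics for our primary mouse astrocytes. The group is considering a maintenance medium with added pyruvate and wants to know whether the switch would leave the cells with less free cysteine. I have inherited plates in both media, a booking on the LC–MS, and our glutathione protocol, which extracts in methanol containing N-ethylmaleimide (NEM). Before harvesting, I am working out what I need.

A quick Cys–NEM comparison could declare the media equivalent when they are not. Pyruvate binds cysteine reversibly as the thiazolidine 2MTDC, and even gentle NEM treatment recovers that bound share.

So I will scrape saline-washed cells into plain 80% methanol and measure 1DC and 3GC, the permanent conjugates cysteine makes with triose phosphates while the cells are alive. I will scale reconstitution to cell volume, run HILIC at m/z 194.0482 in positive mode, and divide by labelled standards, checking retention and fragments. Those standards are quenched with NEM, so 2MTDC needs an unspiked aliquot. Sister wells extracted with NEM will give me total available cysteine. If that holds while the conjugates drop and 2MTDC climbs, I will infer sequestration.

The approach has only indirect support from cancer lines, so I must see the astrocyte signals rise over 50–800 µM cystine and drop with 0.5 µM erastin. I also need triose phosphate levels and spent medium, since glycolysis or export could shift. I can promise fold changes, but no concentrations or fast kinetics.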